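How can a defective plant pass for a healthy one? Arabidopsis seedlings mildly lacking the hormone auxin make nearly normal roots on horizontal plates under constant light. On vertical plates, three dark days and four light ones leave their root tips degenerating. Nobody knows why.

Channel researchers meet something similar in PIEZO1, a cellular force sensor. Certain mutations seem to abolish its response to the drug Yoda1, until the membrane is stretched and the drug prolongs the current. Both effects need the right circumstances to become visible.

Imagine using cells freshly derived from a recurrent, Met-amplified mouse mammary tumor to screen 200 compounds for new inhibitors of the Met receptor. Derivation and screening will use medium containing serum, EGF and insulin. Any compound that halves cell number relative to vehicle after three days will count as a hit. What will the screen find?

This screen strips away its target's normal surroundings, and a target that gets no stimulus can seem dispensable. As the channel needs stretch and the seedling its awkward schedule, Met may need hepatocyte growth factor (HGF), available from tumor stroma, to reveal its importance. Good inhibitors could be discarded while general poisons score.

Despite amplification, these cells can require HGF to multiply, and standard supplements may not substitute. Because laboratories report differing results, run a pilot. Derive cells in 250 ng/mL HGF from the outset, then test vehicle and the known inhibitor crizotinib, at 500 nM, with and without HGF. Screen under conditions where controls multiply and crizotinib stops them, and retest hits in both media.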